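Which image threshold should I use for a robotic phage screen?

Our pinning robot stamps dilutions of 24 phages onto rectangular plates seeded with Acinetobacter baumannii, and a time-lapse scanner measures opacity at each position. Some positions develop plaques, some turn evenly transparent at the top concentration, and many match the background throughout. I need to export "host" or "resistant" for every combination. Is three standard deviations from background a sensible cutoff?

**Best answer**

No cutoff can establish resistance here. Your scanner is still reading lawns, and A. baumannii can support a phage in broth while showing nothing on agar. Even transparency is ambiguous, as it can occur without progeny.

Accept the positions with discrete plaques and follow up the rest in liquid. Inoculate triplicate 6 ml LB cultures 1:100 from an overnight, add roughly 10^4 PFU/ml, and shake at 37°C for three days, subculturing 1:100 daily. Filter a sample at the end of each day's growth.

Now for the essential part: titre those filtrates on a different strain, one on which that phage gives countable plaques. The two transfers cut your inoculum to about 1 PFU/ml, so phage persisting well above that has been newly made. Check this against a known host, a cell-free phage tube and a phage-free culture. Redo late or lone positives from the original stock in case they are mutants.

Export separate agar and liquid columns. Switching to a plate reader won't settle it, because replication can leave optical density unchanged.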